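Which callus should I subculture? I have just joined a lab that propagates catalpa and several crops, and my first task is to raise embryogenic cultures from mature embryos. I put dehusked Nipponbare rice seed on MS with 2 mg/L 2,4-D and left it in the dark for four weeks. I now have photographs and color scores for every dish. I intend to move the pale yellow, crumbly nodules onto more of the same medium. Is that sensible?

Inducing with 2,4-D and picking yellow, friable callus is standard, though it can fail with mature Catalpa bungei embryos. With little cytokinin, those tend to give brown, dying tissue, so one uses a benzyladenine-rich medium and saves green, compact callus for later transfers.

Your seed is rice, however, and its mature embryos readily form embryogenic callus on 2,4-D. Go ahead as planned. Move the pale yellow nodules to fresh medium, leave behind anything brown or watery, and subculture every two to three weeks. Withdraw the 2,4-D when you want to regenerate plants.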